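Under gentamicin, the nucleic-acid bands in one E. coli cell's Raman spectrum can strengthen while its neighbour's weaken. Both cells are responding to the antibiotic, but averaging them gives something close to an untreated spectrum, and the strain risks being called resistant.

My other reading was on Fabry mice. Replacement enzyme clears one class of the stored kidney lipid Gb3 and hardly touches the hydroxylated classes, so the total blurs differences between treatments. What connects the two is that the components behave differently, and combining them drags the apparent effect toward nothing.

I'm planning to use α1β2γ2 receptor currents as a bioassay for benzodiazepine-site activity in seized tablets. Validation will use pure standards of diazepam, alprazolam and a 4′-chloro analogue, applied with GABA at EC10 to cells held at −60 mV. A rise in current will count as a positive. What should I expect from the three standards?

I'm asking about one site while reading the whole receptor's output. That output is my averaged spectrum, or my total lipid, and classical-site potentiation is the component that I want. Any inhibition elsewhere will subtract from it, which makes the bacteria the closer match.

Diazepam and alprazolam should be clear positives. The analogue may be nearly flat, or even inhibitory. Arithmetic wouldn't tell me that; it is simply how the few characterized 4′-halogenated compounds tend to behave. A flat curve probably can conceal potentiation offset at a second, unidentified site, and my assay would return a false negative.

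Since I can't sort these actions by cell or by mass, I'll suppress one. Any standard that fails to potentiate gets curves from 1 to 3000 nM with and without 3 µM flumazenil, four times independently, with time-matched controls. If it is flat alone but drives current progressively below the GABA-plus-flumazenil baseline, I'll record "inhibition unmasked by flumazenil, consistent with opposing actions".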